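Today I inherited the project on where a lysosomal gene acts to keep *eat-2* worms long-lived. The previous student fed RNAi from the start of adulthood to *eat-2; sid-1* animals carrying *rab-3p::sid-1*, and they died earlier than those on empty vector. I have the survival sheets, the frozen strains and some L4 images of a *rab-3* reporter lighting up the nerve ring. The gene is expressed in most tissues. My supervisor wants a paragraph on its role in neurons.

Those L4 images tell me nothing about the weeks when the RNAi was acting. The *rab-3* promoter can drive intestinal expression from around adult day 5, and a *rab-3p::sid-1* strain can respond to RNAi against a gut gene. I may therefore have intestinal knockdown for most of the assay. Losing autophagy genes in the gut alone can cost dietary-restricted worms roughly a tenth to a fifth of their lifespan, so a leak could plausibly account for a whole effect of that size. Worms without the transgene cannot expose a leak that the transgene causes.

The evidence comes from few constructs, and nobody has shown that leakage changes lifespan, so I need to examine our strain.

1. I will image the reporter on adult days 1, 5 and 10, and later if possible, watching the posterior gut. Nontransgenic worms of the same age will show me the autofluorescence.
2. Since RNAi can work where no fluorescence is visible, I will challenge the actual strain with *elt-2* for intestine, *bli-3* for hypodermis and *unc-112* for muscle, beside RNAi-competent and unrescued animals.
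3. I will measure silencing of a fluorescent reporter in neurons and other tissues of aged adults. This matters most, because developmental phenotypes can miss a leak that starts late.
4. I will put the unrescued mutant through the same assays and confirm that our RNAi leaves its lifespan unchanged, since *sid-1* mutants can retain some gut silencing.
5. I will knock the gene down using *nhx-2p::rde-1* rescue in an *eat-2; rde-1* background. Comparable shortening would make the intestine a sufficient explanation, though neurons might still contribute. Unchanged survival with verified knockdown would support neurons.

Until silencing proves confined to neurons at these ages, or other evidence rules out the alternatives, my paragraph will say that the gene is needed in transgene-expressing cells, possibly including the aging intestine, and that a neuronal requirement is unproven.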